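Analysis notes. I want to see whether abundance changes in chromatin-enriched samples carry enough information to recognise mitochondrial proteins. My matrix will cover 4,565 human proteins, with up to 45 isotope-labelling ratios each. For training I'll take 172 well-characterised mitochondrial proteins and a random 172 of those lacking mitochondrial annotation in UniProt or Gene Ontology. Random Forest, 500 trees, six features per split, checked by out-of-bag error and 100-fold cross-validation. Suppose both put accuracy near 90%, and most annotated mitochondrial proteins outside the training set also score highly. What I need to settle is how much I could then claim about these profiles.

With balanced classes, chance is 50%. An accuracy near 90% on 344 proteins has a rough 95% margin of three percentage points, so it is far beyond luck. Out-of-bag error and cross-validation both score proteins that the relevant trees never saw, although they use the same 344 and are not independent confirmations. The high scores for annotated mitochondrial proteins outside the training set add evidence that the pattern extends beyond my well-characterised examples.

Could the negative set mislead me? Lacking annotation doesn't guarantee that a protein is non-mitochondrial. However, overlooked mitochondrial proteins should be only a few of 172 random picks, and mislabelling them would tend to lower the measured accuracy. That cannot create the separation, so the negative set is adequate.

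The 90% applies to a balanced set. If roughly a tenth of the full matrix is mitochondrial, 90% sensitivity and specificity would make about half the positive calls correct. That matters for naming new candidates, but leaves my question about information content unaffected. Recognition also needs only that mitochondrial proteins vary together across the samples, which co-purifying material can do without any role on chromatin.

I could therefore claim that abundance profiles from chromatin-enriched samples carry enough information to recognise mitochondrial proteins, distinguishing them from other proteins with about 90% accuracy in a balanced test and recovering most annotated mitochondrial proteins not used in training.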